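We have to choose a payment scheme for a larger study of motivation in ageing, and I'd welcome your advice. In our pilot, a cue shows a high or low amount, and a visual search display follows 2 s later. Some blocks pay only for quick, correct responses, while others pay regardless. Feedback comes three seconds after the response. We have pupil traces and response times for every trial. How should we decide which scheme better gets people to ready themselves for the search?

Base the decision on how steeply the pupil dilates around display onset. People seem to summon effort only as it becomes necessary, and the pupil responds slowly, so little extra size has built up by then. Averaging size against a pre-cue baseline, which probably adds drift, could make both schemes look useless even if one works.

1. Clean out blinks and align the traces to the search display.
2. Plot the average across all conditions and find the beginning of its last climb. Expect roughly −700 ms. Commit to that start before making comparisons.
3. Finish at +300 ms, because cognitive responses to the display take around 400 ms to appear. Use +200 ms if the display could provoke a light reflex.
4. For every participant, scheme and amount, fit the averaged trace: slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Here p is pupil size and t is time in seconds. Subtracting a baseline leaves this unchanged.
5. Take high minus low slopes, and test that difference directly between schemes. Expect a larger effect when payment depends on performance, and possibly little otherwise.
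6. Verify that the climb is approximately straight and that moving the window slightly keeps the effect's sign. The suggested timing has had little testing.
7. Re-baseline to the 500 ms preceding the display. Separation within the first 200 ms after onset is too early for the display to have caused it. It reflects the same climb, however, so it isn't independent evidence, and later differences may inherit it.
8. See whether steeper slopes go with quicker searches and whether size differences fade before feedback. Both favour effort, although reward-related arousal remains possible.

Choose the scheme with the stronger slope effect, provided it passes these checks. In the main study, keep the delay fixed, since varying it may spread preparation out. Report size secondarily, as it can show effects in simpler tasks.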